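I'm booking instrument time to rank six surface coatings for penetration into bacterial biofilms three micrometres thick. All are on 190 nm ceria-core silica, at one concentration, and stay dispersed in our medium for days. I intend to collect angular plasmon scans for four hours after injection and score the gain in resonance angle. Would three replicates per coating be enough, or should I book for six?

Aggregation often inflates the variation in such screens, but your suspensions are stable far longer than you need.

Before counting replicates, ask whether your score responds to two processes pulling opposite ways. When the unwanted one dominates the measuring window, repetition merely measures it more precisely.

Particles reaching the base raise the angle, but for about eight hours it can fall with any coating, probably because the biofilm slackens. Your whole window lies inside that period, so even six replicates could make your best coating look like a failure.

Change the score to reflectivity at the plasmon minimum, which can rise with penetration while the angle is still dropping. The waveguide feature is too apt to disappear to serve instead. Book triplicates with particle-free controls, allowing time for both angle and reflectivity to plateau before injection. Preserve dip depths during processing, and rank coatings by the size and speed of their sustained, control-subtracted reflectivity rise. Let the first set run for 24–48 hours, with a confocal check of particle depth, and use its reflectivity traces to decide how long and how numerous the remaining runs must be.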